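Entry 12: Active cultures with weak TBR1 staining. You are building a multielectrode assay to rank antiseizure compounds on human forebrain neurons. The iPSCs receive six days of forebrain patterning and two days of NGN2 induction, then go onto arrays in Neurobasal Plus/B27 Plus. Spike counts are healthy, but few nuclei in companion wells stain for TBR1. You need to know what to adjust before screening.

Most people first try a new antibody or stronger patterning. Neither addresses the likeliest cause, the replating medium. Newly induced neurons still respond to regional cues, and immediate Plus exposure pushes them toward a posterior identity while leaving them able to fire. Retinoids in the supplement are suspected, though unproven.

Keep patterning ahead of doxycycline, and withhold Plus for a week:

1. Replate in standard Neurobasal with B27 without vitamin A, your maturation additives, 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097.
2. Two days later, replace 70% with the same medium.
3. On day five, apply 1 µg/mL mitomycin C for one hour, then replace fully with retinoid-free medium containing 100 nM RO4929097.
4. On day seven, switch to Plus, changing half every four to five days.

At two weeks, look for roughly 80% staining for FOXG1 and for TBR1, with low HOXA1 and PRPH. Few lines have been examined, so confirm the fix in sister wells given Plus immediately, after a week or never.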